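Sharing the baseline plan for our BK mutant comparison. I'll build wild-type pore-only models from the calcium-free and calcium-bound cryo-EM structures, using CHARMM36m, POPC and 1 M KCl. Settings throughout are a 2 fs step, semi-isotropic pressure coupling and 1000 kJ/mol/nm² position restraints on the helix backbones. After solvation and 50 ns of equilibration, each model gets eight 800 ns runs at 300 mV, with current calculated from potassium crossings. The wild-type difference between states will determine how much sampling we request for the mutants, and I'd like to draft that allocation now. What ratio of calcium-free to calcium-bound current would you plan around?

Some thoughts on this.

Electrophysiology suggests a ratio near zero, since the calcium-free structure is taken to represent a closed channel. For that model to conduct instead, it would need a continuous hydrated pathway, and BK plausibly provides one. Its calcium-free structure lacks a tight helix bundle crossing, leaving room for hydrated potassium, and its selectivity filter looks conductive.

Closure would therefore have to develop during the simulation, most plausibly through cavity dewetting or lipids entering the side openings. The narrower, more hydrophobic calcium-free cavity favours both, so some runs may fall silent. However, the strong backbone restraints prevent further narrowing, and 50 ns may be too short for lipids to enter an initially solvated pore. A 300 mV field favours wetting, while 1 M KCl supplies abundant ions. Removing the gating ring should not itself erase the structural difference, because the restraints preserve it, but preserving that geometry does not guarantee a barrier.

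The denominator matters too. Fixed-charge force fields such as CHARMM36m tend to underestimate potassium channel conductance. If passage through the filter is slow in both models, a wider cavity adds relatively little current. Each state receives 6.4 microseconds, in which 1 pA corresponds to about 40 crossings, so counting noise and variable lipid occupancy could obscure a modest difference.

Substantial current through the calcium-free model thus fits this setup better than clean closure. Plan around a ratio of order one, using about 0.5 as a budgeting figure and allowing that the states may be indistinguishable. Confidence is moderate for appreciable conduction and low for the exact number. Keep the mutant allocation provisional until the wild-type runs show whether the difference exceeds the variation between replicas.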